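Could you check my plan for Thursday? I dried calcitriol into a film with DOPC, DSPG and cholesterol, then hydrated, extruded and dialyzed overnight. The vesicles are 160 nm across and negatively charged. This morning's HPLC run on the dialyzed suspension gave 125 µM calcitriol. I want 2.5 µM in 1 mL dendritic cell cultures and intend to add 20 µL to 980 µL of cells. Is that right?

How much calcitriol survives extrusion and dialysis depends strongly on the main phospholipid. Cholesterol-containing liposomes made with saturated DSPC keep only about 2%, whether anionic or cationic, while those made with unsaturated DOPC keep about 60% at much the same size and charge. Yours are DOPC, and your concentration was measured after dialysis, so no loss correction is needed.

Go ahead with your dilution, since 2.5 µM × 1,000 µL / 125 µM is 20 µL. Give the control wells the same amount of lipid as empty liposomes.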